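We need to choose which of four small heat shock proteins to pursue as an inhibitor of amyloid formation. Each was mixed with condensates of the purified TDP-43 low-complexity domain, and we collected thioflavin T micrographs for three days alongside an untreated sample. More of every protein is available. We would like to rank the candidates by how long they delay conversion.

One would first rank by droplet brightening. However, brightness includes both fibril-bound dye and dye probably restrained by viscosity, and droplets can look unchanged while fibrils accumulate. A useless candidate could therefore appear protective.

Whole-well fluorescence F(t), recorded from mixing and blank-subtracted, includes fibril signal inside and outside droplets. Subtracting the fresh value F0 removes the initial glow. Dividing by the total rise gives f(t) = (F(t) − F0)/(Fplateau − F0).

Rank clearly rising curves by when f reaches 0.5, relative to untreated wells. List flat curves as no conversion detected, and check both outcomes for fibrils by electron microscopy.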